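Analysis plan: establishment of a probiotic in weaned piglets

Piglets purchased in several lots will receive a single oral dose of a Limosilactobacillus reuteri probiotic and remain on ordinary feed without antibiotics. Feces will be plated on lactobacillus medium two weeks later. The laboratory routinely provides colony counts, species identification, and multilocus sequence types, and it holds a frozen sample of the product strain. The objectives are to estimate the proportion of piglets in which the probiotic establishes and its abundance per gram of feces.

A piglet will count as colonized only when its isolates match the product at finer resolution than multilocus sequence type. Pigs commonly carry L. reuteri, and distinct strains can share the few conserved genes that define a type. Residents may also keep the probiotic out, leaving positive plates in precisely the animals where dosing failed.

The same concern arises in commercial mice, which can carry Staphylococcus aureus of an inoculum's type, including ST8, and yield only the resident. That evidence is incidental and from one facility, with exclusion inferred. The following steps are reasoned safeguards, and baseline typing will assess the risk in our piglets.

1. **Baseline.** We will culture feces from every lot before dosing and store the isolates, regardless of findings in earlier lots.

2. **Housing.** Pens containing carriers will be kept and analyzed separately, since excluding them may leave few animals. Each lot will provide placebo piglets in their own pens to reveal carriage that screening missed.

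3. **Attribution.** We will compare product and resident genomes, select a product-specific PCR marker, and verify that it detects the stock and none of the residents. Recovered colonies will be tested alongside both. Whole-genome comparison will resolve ambiguous cases.

4. **Sampling.** Testing n random colonies misses a strain at frequency f with probability (1 − f)^n. We will test 29 L. reuteri colonies per piglet, giving about 95% detection of a 10% minority. Selective plating for rarer cells will require proof that residents cannot grow on the medium.

5. **Outcomes.** We will report the proportion with confirmed probiotic. Abundance will equal total L. reuteri colony-forming units per gram multiplied by the fraction of tested colonies that match.

6. **Checks.** Placebo animals should remain marker-negative. Mismatches grouped by pen or lot will suggest prior carriage. Failure in carriers will not be generalized to noncarriers, and isolates with only a sequence type will be reported as having unconfirmed origin.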